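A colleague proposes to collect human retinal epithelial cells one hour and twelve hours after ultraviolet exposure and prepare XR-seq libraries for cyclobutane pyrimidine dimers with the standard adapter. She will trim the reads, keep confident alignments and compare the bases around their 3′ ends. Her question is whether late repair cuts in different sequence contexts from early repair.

The standard adapter matters here. Its first three bases follow short human dimer reads in the genome far more often than chance, likely because misprimed products get overtrimmed. Such reads align confidently, and unequal amounts could masquerade as a change over time.

At both time points, she should inspect the three reference bases past every 3′ end, on the read's strand, and eliminate reads matching the adapter's start, irrespective of size. Background sites need the same treatment. The improvement is substantial but partial, leaving adapter-like motifs suspect. With that step added, the comparison should go ahead.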